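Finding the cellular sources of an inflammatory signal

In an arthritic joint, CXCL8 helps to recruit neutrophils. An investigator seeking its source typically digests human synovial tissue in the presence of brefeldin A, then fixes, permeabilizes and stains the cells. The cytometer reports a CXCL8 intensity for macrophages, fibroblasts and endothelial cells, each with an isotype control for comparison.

Stain a parallel aliquot for CXCL8 while its cells are still intact and cold, and only then fix and permeabilize it. The usual stain counts both internal and surface protein, so cells coated with captured chemokine can pass for producers. Neither brefeldin A nor an isotype guards against this. With staining conditions matched and backgrounds removed, total minus surface intensity approximates each population's internal protein. Assign production only where transcript measurements agree, since internal protein may have been taken up. The extent of capture is poorly established and must be measured in each tissue.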